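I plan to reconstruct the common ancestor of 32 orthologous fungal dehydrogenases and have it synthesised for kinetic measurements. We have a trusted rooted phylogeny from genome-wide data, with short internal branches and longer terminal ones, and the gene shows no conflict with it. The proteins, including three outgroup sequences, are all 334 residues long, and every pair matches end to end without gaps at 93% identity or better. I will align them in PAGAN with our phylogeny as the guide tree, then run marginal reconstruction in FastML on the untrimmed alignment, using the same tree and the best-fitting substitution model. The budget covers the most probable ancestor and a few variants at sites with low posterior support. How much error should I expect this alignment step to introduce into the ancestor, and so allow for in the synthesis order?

An alignment damages a reconstruction when it puts residues of different ancestry in the same column, which happens mainly where the program has to choose among positions for a gap. Your sequences offer essentially no such choices. All are 334 residues long, outgroups included, and even the most distant pair differs at no more than about 23 positions, with no gaps.

Equal lengths could conceal an insertion balanced by a nearby deletion. However, any substantial shifted stretch would appear as a run of mismatches that gaps would repair, and your pairwise matches need none. At this identity, PAGAN has almost nothing to gain by opening two gaps, so it should simply stack the sequences residue for residue.

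Does using the same tree twice bias the answer? It can when the guide tree influences gap placement and the reconstruction then treats those placements as evidence. Here any reasonable guide tree should produce the same columns. Leaving the alignment untrimmed is also right, because there are no ragged ends or doubtful regions, and you need every position to make the protein. With no gaps passed to it, FastML has no ancestral insertions to infer and no way to inflate the length.

Some uncertainty will remain in choosing the residue within a column. Short internal branches help, since little changed between the ancestor and neighbouring nodes, and a substitution on a longer terminal branch usually affects just one sequence. A few sites may still be ambiguous because they changed repeatedly or near the root. Those doubts would exist with a perfect alignment, and with a trusted tree and no gene conflict, the posterior probabilities are a reasonable guide to them.

I would expect effectively zero error from the alignment step, with high confidence, and would allow nothing for it in the order. Run the analysis as planned, and synthesise the most probable 334-residue ancestor along with the few variants at poorly supported sites that you have already budgeted for.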